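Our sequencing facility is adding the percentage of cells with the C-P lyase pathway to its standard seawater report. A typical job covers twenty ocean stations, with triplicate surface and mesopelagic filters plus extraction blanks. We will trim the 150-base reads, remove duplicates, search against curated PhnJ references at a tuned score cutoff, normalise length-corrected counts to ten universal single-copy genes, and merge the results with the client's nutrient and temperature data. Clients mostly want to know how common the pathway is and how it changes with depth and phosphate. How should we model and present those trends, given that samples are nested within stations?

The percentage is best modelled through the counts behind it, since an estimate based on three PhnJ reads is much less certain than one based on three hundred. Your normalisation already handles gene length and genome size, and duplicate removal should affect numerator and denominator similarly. Before fitting those counts, what else should be true if they represent the pathway? C-P lyase needs several subunits, so phnI and phnM should give about the same percentage as phnJ. That suggests a check without predicting its outcome. Only experimental evidence from seawater reads, so far limited, shows that phnJ can run roughly tenfold above phnI, and even give the opposite depth trend, despite curated references and tuned cutoffs. Short matches to other proteins are the suspected cause.

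Search an existing job for all three genes, and compare their normalised abundances, best-hit taxa and trends. Recalculate from lineages supported by every subunit, since two genes can share the same doubtful matches. If disagreement remains, show all three estimates, provisionally favour the lower, taxonomically plausible ones, and claim no pathway trend.

Then fit each gene with a negative binomial mixed model, using length-adjusted single-copy coverage as a log offset and random intercepts for station and layer within station. Present layer percentages and within-layer phosphate slopes with 95% intervals.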